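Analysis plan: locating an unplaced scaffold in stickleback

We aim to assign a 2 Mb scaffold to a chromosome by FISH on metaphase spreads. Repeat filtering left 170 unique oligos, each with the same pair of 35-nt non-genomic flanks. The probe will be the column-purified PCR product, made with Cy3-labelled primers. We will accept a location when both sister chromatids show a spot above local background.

Labelling. At under 0.1 oligo/kb, primer dyes alone may be too faint, so we will add four secondary oligos: both flank sequences and both reverse complements. Each will omit the 2 nt beside the genomic segment and carry Cy3 at both ends.

Rationale. Both PCR strands bind the chromosome, and they display different flanks. Ordering one secondary per flank would leave half the sites empty, capping the average at three dyes per strand instead of five. Complementary secondaries can pair in solution, but the extra sites are expected to outweigh that loss. Exonuclease treatment is unlikely to add brightness and will be omitted.

Hybridization. About 1 µL each of probe and 10 µM secondary premix will go into 18–20 µL total of formamide, SSC and dextran sulfate mix. We will denature these together, incubate on denatured slides overnight at 37°C, and wash normally.

Validation. Support for this approach is narrow and comes from plant material. Before scoring, we will image zero, two and four secondaries at one exposure and confirm that background-subtracted intensity rises in that order.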